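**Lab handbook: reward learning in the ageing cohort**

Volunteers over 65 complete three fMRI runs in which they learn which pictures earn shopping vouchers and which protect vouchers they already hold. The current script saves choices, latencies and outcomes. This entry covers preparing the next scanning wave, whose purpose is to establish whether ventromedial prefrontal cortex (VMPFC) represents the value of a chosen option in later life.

Chosen value (Qc) rises alongside confidence, which also predicts VMPFC activity. Choices and latencies cannot separate them, so steps 2 and 6 matter most.

1. Display the pictures for 1.5–3.5 seconds and reveal the button mapping after a jittered delay. This separates evaluation from movement.
2. **Measure confidence after every choice, before feedback.** Ask for the probability, 50–100%, of having picked the better picture. Randomise and log the cursor's start so that movement is distinguishable from the rating.
3. Make honesty pay. On randomly selected trials, draw r between 50% and 100%. If the rating is at least r, award a bonus for a correct choice. Otherwise, award it with probability r.
4. Compare basic Q-learning with models using context-relative outcomes and separate learning rates for confirming and disconfirming feedback. Verify that the winner reproduces the learning curves, since poor values hand confidence an unfair advantage.
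5. Model cue, response, rating and feedback, modulating the last three by response side, cursor displacement and prediction error, respectively. Establish the conventional effect by modulating the cue with Qc, unchosen value (Qu) and any context value.
6. **Refit with Qc and confidence on one cue regressor pooled across conditions.** Disable serial orthogonalisation so that they compete. Z-score both within volunteer and run for comparable coefficients. Scaling within conditions would discard the gain–loss difference.
7. In an independent VMPFC mask, which avoids selection bias, test both coefficients against zero and compare them by paired t-test. Qc must survive to support value coding beyond confidence.
8. Check robustness. Inspect the Qc–confidence correlation, refit with a cue regressor per condition, and test |Qc − Qu| and the previous rating, which both predict confidence.
9. Conclude cautiously, because the evidence is unsettled. Both signals may coexist, ratings may capture internal value better than models do, and asking for them may alter what VMPFC computes.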